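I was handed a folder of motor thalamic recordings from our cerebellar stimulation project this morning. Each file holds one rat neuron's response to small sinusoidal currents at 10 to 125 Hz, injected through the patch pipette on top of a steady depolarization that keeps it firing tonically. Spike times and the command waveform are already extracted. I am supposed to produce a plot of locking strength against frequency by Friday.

Could the usual score cancel here? I would worry if a field were crossing the cerebellar folds, where oppositely oriented cells can drive a shared target on alternate half-cycles. But this current enters one neuron through the pipette. It depolarizes that neuron once per cycle and recruits no opposing population, so ordinary phase locking will do. I will convert spike times to phases θ, look over the histograms as always, and plot |mean(exp(iθ))| for each cell and frequency, with Rayleigh tests corrected for the number of frequencies.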